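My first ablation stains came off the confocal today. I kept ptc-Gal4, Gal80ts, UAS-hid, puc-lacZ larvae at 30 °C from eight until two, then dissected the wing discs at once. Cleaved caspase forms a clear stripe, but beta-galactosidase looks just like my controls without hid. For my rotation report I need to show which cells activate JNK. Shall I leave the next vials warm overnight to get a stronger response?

Keep your 6 h pulse, then give the larvae 6 h at 18 °C and dissect at eight in the evening. You probably looked too early, because puc-lacZ lags hours behind caspase activation. With recovery, expect labeling in dying and surviving cells alike. Overnight induction risks pushing cells so far into apoptosis that they lose the reporter, leaving the false impression that only survivors activate JNK. This timing is only a qualitative guide, so compare against identically shifted controls and extend recovery if the signal stays at baseline.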